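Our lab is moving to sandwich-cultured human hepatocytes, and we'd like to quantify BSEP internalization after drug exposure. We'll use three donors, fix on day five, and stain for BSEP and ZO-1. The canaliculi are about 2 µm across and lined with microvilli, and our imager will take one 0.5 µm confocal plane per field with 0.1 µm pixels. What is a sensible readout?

Your plane covers only a fraction of the depth of a channel with an uneven lining. With that geometry, the middle of the image may include a lot of surface or almost none, so its brightness is an unreliable guide to how much protein the surface carries.

In rat liver sections, readouts that use the canalicular center separate groups less well than those taken at the junctions, probably because the center samples lumen in some profiles and microvilli in others. I would suspect the same in your cultures, where it could hide a modest drug effect, but that needs checking.

Try junction signal over nearby cytoplasm, leaving the center unused. Select cross-profiles with two resolved ZO-1 peaks within 15% in height. On both sides, sum BSEP in a 0.5 µm window on the peak, and divide by the next 0.5 µm outward plus a deeper 1 µm window. Use long trial profiles to see where the cytoplasmic signal levels off. Before testing unknown drugs, run replicate controls and a treatment known to cause retrieval, calculating center over cytoplasm alongside. Adopt the junction ratio if the controls agree and it falls at least as clearly with that treatment.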